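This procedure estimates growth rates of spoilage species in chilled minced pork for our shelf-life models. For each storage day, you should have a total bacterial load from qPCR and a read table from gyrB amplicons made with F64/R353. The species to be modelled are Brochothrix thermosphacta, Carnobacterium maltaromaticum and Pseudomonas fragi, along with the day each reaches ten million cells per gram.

These primers copy both gyrB and its paralogue parE in Firmicutes, and parE supplies most Brochothrix and Carnobacterium reads. Pseudomonas yields only gyrB.

1. Assign reads against references for both genes, because dropping parE undercounts these Firmicutes severalfold and can delay their apparent threshold crossing.
2. Divide each species' summed gyrB and parE reads, without halving, by the sample's total for both genes. This gives its proportion.
3. Multiply by total load and fit log abundance against time to estimate growth.
4. Confirm crossing dates with species-specific qPCR, since these estimates remain semiquantitative, especially for Brochothrix.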